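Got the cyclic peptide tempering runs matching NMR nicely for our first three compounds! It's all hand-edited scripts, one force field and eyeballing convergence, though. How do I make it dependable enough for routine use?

Turn those three compounds into a regression test, then automate the protocol that worked. I'd go in this order:

1. Drive everything from one configuration file per compound, using Snakemake or similar, with version control and pinned software.
2. Check each build automatically for chirality, ring closure, charge and amide geometry, since these errors can be silent.
3. Run at least two independent simulations from very different conformers, ideally three, without starting from the NMR structure.
4. Fix pass criteria in advance. Reasonable starting points are major cluster populations within ten percentage points between runs and between halves, exchange acceptance around 20 to 40 percent, and several round trips per replica. Require backbone transitions in both directions too, since repeats can agree while sharing a trap, such as neighbouring psi angles that must flip together. Extend failures automatically up to a cap, then inspect them, trying a hotter ladder or another sampler for stuck torsions.
5. Script the NMR comparison, using inverse sixth-power averaging for NOE distances and one consistent Karplus parameter set.
6. Compare a second force field, such as RSFF2 or CHARMM36m, on your three. For structure prediction, also try clustering equal numbers of frames pooled from different force fields and samplers, since wrong basins tend to differ while the native one recurs. Pooled populations aren't equilibrium probabilities, though. Then freeze the protocol and predict a few new compounds before seeing their spectra.

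Count cis/trans transitions separately for prolines and N-methylated residues, because these can stay stuck while everything else looks converged. If they do, bias those omega angles or simulate each isomer separately and weight by NMR populations.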